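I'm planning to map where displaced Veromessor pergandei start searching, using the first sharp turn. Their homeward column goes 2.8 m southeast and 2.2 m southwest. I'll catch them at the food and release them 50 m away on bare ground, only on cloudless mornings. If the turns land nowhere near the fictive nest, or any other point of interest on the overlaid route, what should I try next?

Best answer: Many would blame an obscured sky compass, but your cloudless mornings take care of that. I would question the event you're mapping. Where a remembered journey changes course, the first break in a path can be a handover between stages, and calling it the endpoint drops the rest of the journey.

Your dots could mark where southeast gives way to southwest. They would put search one segment early and make the ants look badly lost.

This species can make that handover without odour trails or recognisable surroundings, probably using path integration. The dots needn't even match the bend, because turns can average 40–80% of the way there, roughly 1.1–2.2 m for you.

So map directions next. Record for five minutes, break tracks at turns exceeding 60° that last at least 20 cm, and apply a Rayleigh test to each segment across ants. Compare any directed segment's 95% confidence interval with southwest, and check it against the nest bearing recalculated from each turning point. Count a southwest match as retracing, and reserve "search" for segments that scatter.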